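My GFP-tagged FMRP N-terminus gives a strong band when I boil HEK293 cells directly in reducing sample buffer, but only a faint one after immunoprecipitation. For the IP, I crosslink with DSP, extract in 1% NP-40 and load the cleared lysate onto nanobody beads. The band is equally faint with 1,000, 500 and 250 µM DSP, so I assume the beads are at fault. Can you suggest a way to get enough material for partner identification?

Examine the clearing pellet before replacing the beads. Equally faint bands do not exonerate DSP, because all three doses may make the fragment insoluble. This bait can need just 1–10 µM, around a hundredth of the conventional amount, probably because heavier crosslinking locks it into large RNA-protein networks.

1. Set up matched dishes at 10 µM, your likeliest working dose, and at 0, 0.5, 1, 5, 25, 50 and 100 µM. Include 1 mM to represent your current procedure.
2. Crosslink in PBS at room temperature for 30 minutes, followed by 15 minutes in 20 mM Tris, pH 7.5.
3. Extract as before, and blot reduced pellet and supernatant samples from equal numbers of cells for GFP and endogenous FMRP.
4. Calculate pellet signal over soluble signal. Use the last dose before either protein clearly climbs above its zero-dose ratio, going lower if 0.5 µM already does so.
5. Repeat the IP at that dose and without DSP, comparing partner recovery.

The range derives from one externally delivered fragment, so your construct may differ. If soluble bait still binds poorly, then investigate the beads.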